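Crystallography is meant to reveal a protein's shape, and computer prediction offers a second opinion. For proteins made of intertwined helices, both can show a long rod where the dissolved molecule is a short, folded bundle. Rival packings have similar energies, which probably lets both methods settle on the same wrong one.

Two sugar-binding assays can also err together. One anchors the sugar by an end that a protein's pocket needs free, while the other detects only displacement from a different pocket. Both miss binding that calorimetry reveals. In either field, a second opinion helps only if it can escape the first one's mistake.

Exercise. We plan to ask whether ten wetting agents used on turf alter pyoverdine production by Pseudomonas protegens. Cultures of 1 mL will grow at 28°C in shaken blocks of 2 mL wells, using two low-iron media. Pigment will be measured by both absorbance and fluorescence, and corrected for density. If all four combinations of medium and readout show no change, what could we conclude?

Solution. The four results branch from a common step, so anything lost at that step is missing from them all. Absorbance and fluorescence, in either medium, stand where the paired assays did, and their common step is growth in a deep well. Ordinary microplates can mask pyoverdine inhibition in P. aeruginosa, with low oxygen the probable but unproven reason. A different species in deeper wells justifies suspicion only, but the error would be to exonerate an active agent. The protein problems yield to a new measurement, whereas here the growth conditions must change.

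We could claim no detectable effect in these blocks, and nothing broader until the negatives had been retested in well-aerated flasks. Use one of the same media, 5 mL per 50 mL Erlenmeyer, at about 180 rpm. Include every agent at its highest screened concentration allowing normal growth, with blocks alongside and three biological replicates. Calculate treated-to-control ratios within each format. If the blocks hide inhibition, the flask ratio should fall below one while the block ratio stays near it.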